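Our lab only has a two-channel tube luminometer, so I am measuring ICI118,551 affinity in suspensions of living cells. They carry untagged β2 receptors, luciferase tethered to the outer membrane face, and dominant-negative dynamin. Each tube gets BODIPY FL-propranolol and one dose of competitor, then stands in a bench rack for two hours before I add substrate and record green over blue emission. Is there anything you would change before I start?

Put the rack on ice for those two hours, then remove and read each tube promptly. Your signal reflects surface receptor density as well as occupancy, and mutant dynamin does not stop receptors arriving. At room temperature, low ICI118,551 doses push the ratio above tracer alone and spoil the sigmoid fit, whereas ice restores normal competition. Extra receptor delivery is the suspected cause, though it is untested. Compare a cold rack with a warm one, keep any points above tracer alone, and fit only a monotonic decline. Calculate Ki = IC50/(1 + [tracer]/Kd) with a Kd also measured on ice.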